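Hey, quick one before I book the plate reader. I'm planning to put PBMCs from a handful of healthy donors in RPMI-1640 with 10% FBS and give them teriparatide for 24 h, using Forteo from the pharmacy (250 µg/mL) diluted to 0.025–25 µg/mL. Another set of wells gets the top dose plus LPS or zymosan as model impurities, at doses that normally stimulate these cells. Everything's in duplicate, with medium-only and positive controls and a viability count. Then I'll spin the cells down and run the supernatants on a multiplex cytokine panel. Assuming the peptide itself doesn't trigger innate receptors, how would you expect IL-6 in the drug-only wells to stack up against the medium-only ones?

IL-6 in this assay comes mainly from monocytes sensing microbial material through receptors such as TLR4, TLR2 and dectin-1. If the peptide doesn't trigger them, a rise would need something else in the pen to do so. Endotoxin or β-glucan could, but Forteo is a highly purified, endotoxin-tested injectable, and you're diluting it between 10-fold and 10,000-fold. There's no particular reason to expect a stimulating amount of either.

So I'd expect IL-6 in the drug-only wells to sit at about the medium-only level, with no dose-related rise. Baselines will differ between donors, so compare each with their own medium wells. The LPS and zymosan positive controls should be far higher.

The top dose could even come in a little below baseline, because Forteo contains about 3 mg/mL metacresol as a preservative. At 25 µg/mL teriparatide, your wells are 10% formulation and contain roughly 0.3 mg/mL metacresol, or nearly 3 mM, which can suppress or injure PBMCs. That will be hard to see when IL-6 is already low, but it could noticeably blunt the spiked wells. Read those against the same stimulants without drug and alongside your viability counts, and spike a lower drug dose too if you need to show that impurities would be detected. For the comparison you asked about, expect background IL-6 across the range, possibly dipping at the top.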